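How can a working gene look idle? Some fungi make a protein that stops a plant receptor from responding to another fungal molecule. Put the protein with the receptor but omit that molecule, and nothing changes, since no immune response has begun that it could block.

Young mouse pups can also seem to lack something that they possess. In a freshly cleaned cage, many stay motionless rather than approach their mother, probably because the place is strange. A little bedding from home helps them move. The mechanisms differ, but both tests strip away a normal part of the setting.

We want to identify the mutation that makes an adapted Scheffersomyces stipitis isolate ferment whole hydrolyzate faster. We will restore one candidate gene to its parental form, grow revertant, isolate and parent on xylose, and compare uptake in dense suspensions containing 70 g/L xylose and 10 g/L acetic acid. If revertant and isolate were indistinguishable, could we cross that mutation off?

A general dismissal would here rest on one simplified condition, and a factor cannot register when the event it acts on never occurs. The mutation stands where the suppressor did. The missing molecule or home odor corresponds to prior growth on glucose, which cells in whole hydrolyzate consume first. A mutation that eases the subsequent switch to xylose could look neutral, and the search would move past the right gene.

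The result would show only that the mutation has no detectable effect on induced uptake here. Preculture sugar can reverse strain rankings, possibly because adaptation acts on switching, so treat the lag as data.

1. Grow all three strains on each sugar separately, at 50 g/L.
2. Harvest with sugar left, wash, and pitch at an optical density of 40–50.
3. Follow uptake from time zero, with and without acid.
4. Compare revertant with isolate within each preculture. Removing a switching mutation should chiefly slow the glucose-grown cells.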